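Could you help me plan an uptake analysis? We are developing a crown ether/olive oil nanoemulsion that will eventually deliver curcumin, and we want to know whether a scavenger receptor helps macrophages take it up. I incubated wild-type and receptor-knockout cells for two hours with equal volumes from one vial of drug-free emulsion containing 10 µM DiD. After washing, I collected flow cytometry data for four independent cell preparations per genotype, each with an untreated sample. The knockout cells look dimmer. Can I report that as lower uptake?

Yes, the usual background-corrected comparison suits this experiment. Fluorescence can misrepresent uptake when a drug shares droplets with the dye and makes one formulation dimmer than another, as curcumin can do to DiD despite their distant spectra. Your cells all received drug-free emulsion from one vial, so both genotypes were offered equally bright droplets. You need no formulation correction or change of dye.

1. Confirm that the genotypes were acquired with the same detector settings and that the brightest cells remain on scale.

2. Apply consistent gates to select single, live macrophages, and record the median DiD intensity of each sample.

3. Subtract the median of the untreated sample from that of the treated sample for each preparation. This allows for any difference in autofluorescence between genotypes.

4. Average any technical replicates, leaving one value per independent preparation. Your sample size is four per genotype, however many events you recorded.

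5. Calculate relative signal as the mean corrected knockout value divided by the mean corrected wild-type value. The percent reduction is 100 × (1 − relative signal).

6. Plot all eight values and report the difference with a confidence interval. Use a paired analysis if the preparations were processed as matched pairs, and Welch's t-test otherwise.

7. Check that the signal comes from inside the cells, since cytometry also counts droplets stuck to the surface. Confocal images or a parallel incubation at 4 °C will help you distinguish binding from internalization.

If the difference holds and the droplets are internal, report lower uptake in the knockout cells.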